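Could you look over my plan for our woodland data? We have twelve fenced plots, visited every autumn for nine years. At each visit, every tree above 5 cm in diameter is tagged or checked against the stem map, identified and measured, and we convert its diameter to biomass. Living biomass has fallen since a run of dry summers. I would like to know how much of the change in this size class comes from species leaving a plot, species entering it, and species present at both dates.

The usual approach is to partition the change directly between years, and its weakness is that it takes every absence at face value. When the data are a catch from a larger community, scarce species drop in and out by chance. You would then divide each catch randomly in two and use the partition between halves as a zero-year baseline.

You, however, check every qualifying tree against a map. A species missing from your list is missing from that size class in that plot. Halving the inventory would manufacture absences that your fieldwork never produces, so use the direct partition.

For each plot and pair of years, loss is minus the earlier biomass of species recorded only at the earlier visit. Gain is the later biomass of species recorded only at the later visit. Subtract both terms from the total change to get the contribution of persisting species. Summarize across plots, allowing for repeated visits. Remember that a lost species may survive as saplings below your diameter limit.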